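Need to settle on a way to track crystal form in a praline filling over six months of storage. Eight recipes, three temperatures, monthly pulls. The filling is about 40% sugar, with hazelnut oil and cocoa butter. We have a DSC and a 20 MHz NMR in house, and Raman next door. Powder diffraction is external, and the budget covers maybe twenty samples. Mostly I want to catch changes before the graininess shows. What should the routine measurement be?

Use DSC routinely, because it shows melting changes in the fat without interference from sugar, which complicates both NMR and diffraction.

1. Run 5 to 10 mg in sealed pans, in duplicate, from 10 to 50 °C at 5 °C/min. Use the first heating only, and keep loading and cooling identical.
2. Track peak temperature, enthalpy and any growing high-temperature shoulder. Add time zero and a two-week pull.
3. Taste and check by polarised microscopy at each pull, since crystals can coarsen without changing form.
4. Spend about six diffraction samples on baselines and the rest on DSC changes, agreeing beforehand how to handle the sugar peaks.

Hazelnut oil lowers melting points, so compare each recipe with its own baseline. NMR is useful for following total solids, and Raman for examining individual grains.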